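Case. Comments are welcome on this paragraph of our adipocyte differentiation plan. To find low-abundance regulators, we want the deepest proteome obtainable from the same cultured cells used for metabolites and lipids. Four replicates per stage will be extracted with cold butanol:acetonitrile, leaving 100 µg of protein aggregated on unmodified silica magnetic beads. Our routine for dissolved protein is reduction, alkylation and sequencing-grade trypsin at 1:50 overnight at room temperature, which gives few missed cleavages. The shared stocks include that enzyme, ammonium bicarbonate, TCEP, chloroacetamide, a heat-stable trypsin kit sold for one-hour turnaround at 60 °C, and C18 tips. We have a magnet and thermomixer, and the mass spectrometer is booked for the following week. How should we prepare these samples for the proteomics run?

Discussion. What gets recorded is a list of identified proteins. For a scarce regulator to appear on it, trypsin has to reach the protein, release its peptides from the beads, and leave enough of them in the supernatant to detect. Our routine has proved itself on dissolved protein, where access is a given. Here I have a solvent-precipitated mass that was never dissolved in a denaturant.

Would few missed cleavages reassure me? Not much, because that statistic describes only peptides that came off. Part of the aggregate could leave with the magnet while the remainder looked beautifully digested, and scarce proteins would be the first to fall below detection.

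Fat could also block access, especially at late stages, but the butanol extraction should remove most of it. Peptides could stick to silica, but aqueous bicarbonate generally releases them well. Neither justifies another step. Transferring the protein off the beads would add losses and need a denaturant that isn't in the listed stocks.

That leaves the digestion conditions. Overnight digestion on beads generally works, though usually warmer than our routine. Shaking at 60 °C should help loosen the aggregate and expose sites, so the heat-stable enzyme may offer better access as well as speed. Ordinary trypsin would lose activity quickly at that temperature. On the other hand, one hour might leave cleavage incomplete, and with the instrument booked for next week I gain nothing by stopping early. The two enzymes can be used in succession.

I would resuspend the beads without letting them dry hard, reduce and alkylate with TCEP and chloroacetamide, and digest with the heat-stable kit for an hour at 60 °C with vigorous shaking. Then I would cool, dilute with ammonium bicarbonate, and add our usual trypsin at 1:50 overnight. After magnetic separation, I would acidify and desalt an aliquot within the C18 tips' capacity.

I am only moderately sure that heat will add depth, so I would first compare peptide yield against the routine on a split spare sample of mature adipocytes, and keep the heated step unless recovery falls.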